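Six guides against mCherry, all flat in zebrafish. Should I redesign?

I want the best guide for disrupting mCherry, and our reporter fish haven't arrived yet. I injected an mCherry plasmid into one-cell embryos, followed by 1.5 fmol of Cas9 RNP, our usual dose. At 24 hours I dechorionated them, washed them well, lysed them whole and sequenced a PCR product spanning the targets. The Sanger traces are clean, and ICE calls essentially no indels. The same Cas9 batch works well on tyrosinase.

Best answer: Your target is on an injected plasmid, and you lysed whole embryos. Cutting and repair happen mainly in nuclei, so plasmid left in the cytoplasm probably stays unedited while still amplifying. Observed editing is then nuclear editing multiplied by the nuclear fraction of plasmid, and good guides can look dead. Washing cannot remove DNA inside cells. Before redesigning, isolate nuclei and double your RNP.

1. Inject 10 pg of plasmid into the one-cell cytoplasm, then about 3 fmol of RNP into the yolk. Separate injections prevent cutting in the needle.
2. At 24 hours, dechorionate 20 embryos per guide. Work ice-cold through step 4, spinning at 4°C. Wash three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
3. Homogenize with a micropestle in 20 µL of that buffer. Spin at 10,000 × g for 8 minutes and save the supernatant.
4. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Keep the pellet and repeat once.
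5. Bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Incubate at 55°C for 2–3 hours, mixing occasionally, then at 95°C for 10 minutes.
6. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR. Analyze with TIDE, since ICE can miss low frequencies.

The evidence for this is thin, so include a plasmid carrying your tyrosinase target and measure plasmid and genome from the same nuclei. Expect somewhat lower plasmid editing. If only the genome is edited, suspect cytoplasmic carryover or too little RNP. Sequence the saved supernatant to check for enrichment. Rank guides at equal doses, lowering the dose if all saturate.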